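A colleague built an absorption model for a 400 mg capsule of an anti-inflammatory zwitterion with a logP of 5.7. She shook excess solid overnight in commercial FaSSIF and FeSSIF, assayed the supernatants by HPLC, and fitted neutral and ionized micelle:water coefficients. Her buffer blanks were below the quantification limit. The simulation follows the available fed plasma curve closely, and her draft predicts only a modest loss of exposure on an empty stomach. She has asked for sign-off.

The fasted claim is not ready for approval. Fed absorption may be capped by permeability, in which case quite different coefficients would reproduce that curve. Both media also lack oleic acid, which can approximately halve fasted solubility for this sort of molecule. The true food effect could be larger than drafted, although the precedent is limited and needs checking on her compound.

She should rerun both media alongside versions containing oleic acid and cholesterol (0.53 and 0.027 mg/mL fasted, 6.5 and 0.72 mg/mL fed). The fasted comparison belongs at pH 6.5. The fed comparison needs pH 5, 6.5 and 7, as supplementation may hurt at one pH and help at another.

The commercial pair and the supplemented pair each need their own fit, initially to fasted pH 6.5 and fed pH 5, because the model ignores lipid composition. She should check the fasted residuals, vary the assumed intrinsic solubility, and simulate both states twice. The revision should show both predictions, with the supplemented one provisionally preferred until fasted plasma data can test it.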